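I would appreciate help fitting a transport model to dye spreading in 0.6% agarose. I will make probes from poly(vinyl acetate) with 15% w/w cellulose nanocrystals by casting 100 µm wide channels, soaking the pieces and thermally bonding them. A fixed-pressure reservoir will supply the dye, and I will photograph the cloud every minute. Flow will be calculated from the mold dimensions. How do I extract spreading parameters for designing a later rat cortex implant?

Fix the inflow before fitting anything. Those cast channels will lose upwards of half their depth in soaking and bonding. At fixed pressure they will deliver much less dye than you calculate, and the fit could blame the gel.

1. After a week of vacuum drying at 60 °C, keep the film on its mold and press it between PTFE sheets for one hour at 90 °C. This preserves channel shape. The ideal pressure is not settled, so begin low.
2. Soak it with a pressed cover overnight in water at 20 °C, then bond at 50 °C for 15 minutes.
3. Discard leaking or blocked probes, expecting to lose around 40%.
4. Measure each probe's actual flow during infusion.
5. Convert intensity to concentration using dyed gel standards, and fit an advection-diffusion model with that flow as the source.

Match the phantom probe to the eventual implant. Pressed 100 µm channels do not all stay open in rat cortex, so collect your images with pressed 50 µm channels and two angled side outlets.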